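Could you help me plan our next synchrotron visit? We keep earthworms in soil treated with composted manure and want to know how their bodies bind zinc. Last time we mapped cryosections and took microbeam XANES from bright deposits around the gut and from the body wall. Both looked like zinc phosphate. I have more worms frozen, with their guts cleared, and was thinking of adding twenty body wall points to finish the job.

Give the first hours to bulk XANES of those frozen worms. Your body wall points may have worked because they held more zinc than most of the animal. If so, twenty similar ones would agree nicely and still miss a dilute pool that might dominate the total.

Grind matched worms under liquid nitrogen and measure the powder cold, since thawing lets zinc meet new ligands. Rerun a few deposits in that session so the calibration is shared, and fit both with the same reference library. Deposits versus bulk is the comparison that answers your question.

Next, see whether any blend of your microbeam spectra reproduces the powder spectrum. Success supports your phosphate interpretation. Failure points to missing zinc species or a change during preparation. Nobody can tell you beforehand which ligand will lead, as the evidence for this effect is limited and comes from plants.

Use any remaining time on truly faint tissue. Choose it from the low end of the map's histogram, allowing for section thickness, and sum many weak scans.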